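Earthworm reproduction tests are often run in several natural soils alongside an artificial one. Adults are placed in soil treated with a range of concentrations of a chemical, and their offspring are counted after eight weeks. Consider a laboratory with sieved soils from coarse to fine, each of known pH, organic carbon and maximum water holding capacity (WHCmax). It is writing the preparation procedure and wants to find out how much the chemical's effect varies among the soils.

Question 1. What measure of moisture should be the same in every soil, and why?

The soils should share one matric potential, about −40 hPa. This equals pF 1.6, pF being the base-ten logarithm of suction in hPa. Suction governs how readily worms obtain water. The prescribed 40–60% of WHCmax is appropriate for artificial soil, but natural soils can take roughly 65–80% to reach the same suction. A fine-textured one may lie around −1,600 hPa even at 60%, where breeding can cease.

Question 2. How is that condition set up?

Begin with three replicates of each soil, packed as in the test, and measure dry bulk density. Saturate them and record equilibrium water content at several suctions from pF 0 through at least 2.5, on a suction table and pressure plate.

Use least squares to fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), relating volumetric content θ to suction h. The parameters are residual content θr, saturated content θs and shape constants α and n. Poorly fitting aggregated soils call for a weighted pair of curves.

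Choose the suction of artificial soil at about 55% of WHCmax, and convert each soil's θ there to w = θ × water density/dry bulk density. Supply dry mass × (w − current gravimetric content) of water, including that in the dose, and note any setting above 60%. Lacking curves, work from 70%, or 75% in fine soil, with a tensiometer.

Incorporate the chemical while the soil is dry or just damp, then top up individual vessels, since wet mixing causes compaction. After two days, verify water content and preferably suction in vessels without worms. Water content should stay within 10% of the intended value.

Question 3. Should all soils then give the same results?

Control reproduction should be broadly alike, and the laboratory must check this, because pF 1.6 is a workable value drawn from few soils and is not an established optimum. Toxicity can still vary severalfold, probably because organic carbon and pH alter exposure.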